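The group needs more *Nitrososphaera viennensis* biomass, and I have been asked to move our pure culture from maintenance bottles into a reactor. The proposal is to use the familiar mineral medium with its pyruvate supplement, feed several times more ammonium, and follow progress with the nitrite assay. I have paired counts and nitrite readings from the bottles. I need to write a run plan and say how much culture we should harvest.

What else gets used faster when I add ammonium? Pyruvate is easy to overlook because these cells fix CO2. However, it is consumed as it removes their peroxide, so more oxidation demands more of it. If I leave it unchanged, cells could stop dividing and carry on producing nitrite. My bottle calibration would then predict biomass that does not exist.

My plan has six steps, and the first matters most.

1. I will keep a running total of ammonium and provide at least 0.5 mol of pyruvate per mol. Every 2 mM ammonium feed will bring 1 mM pyruvate with it. I will check regularly for bacteria, which benefit from the addition.
2. I will start at pH 7.5 with 0.5% CO2 in the gas, because plain air can strip CO2 and slow growth.
3. I will calculate early yield in the reactor as the change in cells divided by the change in nitrite, expecting about 3–3.5 × 10⁷ cells/mL per mM. If we move to continuous culture, I will recalibrate at each dilution rate.
4. I will keep measuring cells until the end. Fluorometric readings of extracted DNA, calibrated against qPCR, can save time.
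5. If cells level off as nitrite rises, I will check the totals, make up any pyruvate deficit immediately, and count again to confirm recovery. Waiting for oxidation to stall would waste the run.
6. I will calculate harvest volume as cells required divided by measured density, then divide by the recovery fraction. Should I have to harvest an undersupplied culture uncounted, I will use its last measured density.

The evidence for the exact ratio is thin, and it may not hold with catalase or partner organisms removing peroxide. Plotting cells against nitrite will test it in our reactor, since the late points should stay near the early line.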